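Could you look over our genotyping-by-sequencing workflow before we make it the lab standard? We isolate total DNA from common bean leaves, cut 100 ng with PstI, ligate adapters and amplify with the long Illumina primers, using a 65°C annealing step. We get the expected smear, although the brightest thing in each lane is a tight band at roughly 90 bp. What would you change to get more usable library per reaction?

Total leaf DNA contains multicopy organelle genomes, which long primers may copy without any ligated adapter. Your band therefore need not be a dimer. In bean PstI libraries it is most likely a mitochondrial amplicon competing with your library, so I would change both the template and the cycling.

1. Stir frozen, powdered young leaf into 100 mM Tris-HCl, pH 8, containing 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. Centrifuge for 10 minutes at 200 g. Throw away the supernatant, which holds the released organelle DNA, and purify DNA from the pellet.

2. Drop the 65°C step, as long as your primers can bind at 72°C. Following 2 minutes at 95°C, alternate 20 seconds at 95°C with 20 seconds at 72°C about 24 times, ending with 5 minutes at 72°C.

3. Verify that the band has faded and the smear survives, then gel-purify 200 to 500 bp.

Partial annealing is the likely explanation, but it is unproven. To check the source, put nuclear, chloroplast, mitochondrial, total and lambda DNA, plus water, through your old workflow. Expect the band only from mitochondrial and total DNA. Its presence with water or lambda indicates reagents.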